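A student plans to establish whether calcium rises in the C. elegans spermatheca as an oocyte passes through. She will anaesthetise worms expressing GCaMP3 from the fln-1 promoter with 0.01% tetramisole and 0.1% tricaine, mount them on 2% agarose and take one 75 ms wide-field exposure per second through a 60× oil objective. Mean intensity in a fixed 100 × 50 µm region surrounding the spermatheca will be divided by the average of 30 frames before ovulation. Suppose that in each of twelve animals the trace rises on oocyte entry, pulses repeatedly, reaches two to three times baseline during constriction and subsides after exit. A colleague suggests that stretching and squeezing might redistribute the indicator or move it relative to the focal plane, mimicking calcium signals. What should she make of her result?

GCaMP3 becomes several times brighter when it binds calcium. Because it is read at a single wavelength, its signal also depends on how much indicator is being viewed, so movement deserves a thought. Here, though, the indicator is confined to the spermathecal cells, and the fixed region surrounds the whole organ. Mean intensity in that region is therefore proportional to the total light collected from an essentially constant amount of protein.

Stretching thins the cells and constriction thickens them, making individual pixels dimmer or brighter, but moving indicator around within the region barely changes the sum. Wide-field imaging also collects out-of-focus light, so a shift of several micrometres mostly blurs the image, with only modest losses across the region's edges. To produce a two- to threefold rise, half to two-thirds of the light would have to be missing at baseline and then be recovered with each large pulse. That is implausible for an enclosed organ in an anaesthetised worm. Movement might contribute fluctuations of very roughly 10–20%, far below the observed change.

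She should conclude that cytosolic calcium rises in the spermatheca on oocyte entry, pulses during transit, peaks around constriction and falls after exit. Seeing this in all twelve animals makes it a convincing result. She can report the peak as two to three times baseline fluorescence, which is a relative measure of the response and not a fold change in calcium concentration.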